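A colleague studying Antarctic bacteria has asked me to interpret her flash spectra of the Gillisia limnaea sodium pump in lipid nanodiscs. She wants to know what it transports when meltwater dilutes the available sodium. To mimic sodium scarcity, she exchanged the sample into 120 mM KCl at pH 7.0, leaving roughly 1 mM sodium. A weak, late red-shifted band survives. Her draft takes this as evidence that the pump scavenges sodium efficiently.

Her conclusion assumes that 120 mM potassium does nothing. In the related KR2, that much potassium supports slight pumping and a small O band, whereas millimolar sodium hardly shows at this pH. Her apparent scavenging could be a potassium response.

I will split one nanodisc batch three ways: 120 mM sodium, 1 mM sodium with potassium, and 1 mM sodium with the bulky, non-transported cation N-methyl-D-glucamine (NMG). Equal pH and ionic strength are essential, or a general salt effect could mislead me. If the last two samples agree, residual sodium remains plausible. If potassium gives more signal than NMG, I will credit the difference to potassium, even if published sodium rate constants seem sufficient.

Laboratories disagree on this behaviour, and her protein may differ from KR2. I must check that the band grows as potassium replaces NMG at unchanged sodium.

Her ecological claim also needs voltage clamp with these solutions inside expressing cells. Band height can vary without transport varying, so even its complete loss would not demonstrate a switch to protons.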